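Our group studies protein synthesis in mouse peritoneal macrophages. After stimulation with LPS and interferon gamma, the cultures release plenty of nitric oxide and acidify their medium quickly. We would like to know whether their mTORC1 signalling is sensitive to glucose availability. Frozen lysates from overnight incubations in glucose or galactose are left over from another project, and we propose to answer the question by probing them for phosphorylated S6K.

Work backwards from the band. Phosphorylated S6K reflects mTORC1, and a major route from glucose shortage to mTORC1 passes through the energy sensor AMPK. That route responds when lost glycolytic ATP goes unreplaced. Any medium that permits respiratory compensation can therefore hide it.

Galactose does exactly this in LPS-activated dendritic cells. Their nitric oxide output stops, their respiration recovers, and mTORC1 stays active even though HIF1α is lost. Your macrophages also make nitric oxide, so unchanged pS6K in the stored samples would not establish indifference to glucose.

It follows that the test must withdraw glucose without supplying an alternative sugar. As a starting schedule, stimulate fresh cells for 8 hours, wash, and incubate for about 20 hours at 10, 5, 2 and 0 mM glucose with dialysed serum. Include 20 nM rapamycin as the inhibited reference. Falling pS6K with rising pACC, an AMPK target, supports glucose dependence provided the cells remain alive.

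The dendritic cell pattern may not carry over to macrophages. Run 10 mM galactose alongside, and see whether pACC stays at its glucose-fed level.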